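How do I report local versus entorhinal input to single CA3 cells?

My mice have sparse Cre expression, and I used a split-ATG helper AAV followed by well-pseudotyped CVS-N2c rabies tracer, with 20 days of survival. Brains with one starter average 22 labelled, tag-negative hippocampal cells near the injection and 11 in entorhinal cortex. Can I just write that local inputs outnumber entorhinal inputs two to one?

Not yet. Even those reagents allow Cre-independent TVA expression, which lets tracer directly into tag-negative neighbours. This background can rival one starter's local inputs while leaving entorhinal cortex clean.

Inject several no-Cre mice identically, also waiting 20 days, and confirm they lack entorhinal labelling. Subtract their mean local count from your 22, then divide by the unchanged 11. Next, subtract the highest control count from each brain's local count and see whether local cells still outnumber entorhinal ones. Until you have controls, two to one is only an upper estimate.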